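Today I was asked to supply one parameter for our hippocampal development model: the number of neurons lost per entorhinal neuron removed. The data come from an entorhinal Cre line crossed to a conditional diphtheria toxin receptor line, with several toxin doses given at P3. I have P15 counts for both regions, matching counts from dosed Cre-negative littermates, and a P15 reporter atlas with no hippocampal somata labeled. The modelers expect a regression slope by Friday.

Before fitting anything, I need to see the reporter in undosed hippocampus at P3. Cells can be faintly labeled then and dark by P15 despite remaining recombined, and faint expression can be enough to lose something like half a population. Raising the dose could then kill more cells directly in both regions, giving me a convincing slope with no dependence on input at all.

I will also request death and microglial stains for every day between injection and P15. A brief wave nearly a week after dosing would be invisible in my endpoint tissue. Those rough sizes and delays are poorly established beyond one driver, so I must measure ours.

I will compute 100 × ablated count / dose-matched Cre-negative count for each layer in equal-width strips, keeping populations labeled at P3 out of the fit. If any exist, their death could affect their neighbors too. I would then need a driver-free entorhinal lesion to reproduce the remaining loss, and removal of the suspect cells alone to fail to do so. Until then, Friday's slope is provisional.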